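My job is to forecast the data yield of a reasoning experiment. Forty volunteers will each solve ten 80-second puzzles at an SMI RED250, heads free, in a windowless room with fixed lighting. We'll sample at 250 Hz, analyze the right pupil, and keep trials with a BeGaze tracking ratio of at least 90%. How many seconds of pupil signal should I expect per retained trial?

Sunlight interfering with the infrared camera is the obvious threat, but the room has no windows. What bothers me is that my forecast would come from a pass mark, and I need to know what gets through free. Wherever normal pauses are exempt from a tally and nobody caps their length, an outage can be booked as a pause, so the tally errs upward.

The tempting answer is at least 72 seconds. However, SMI exempts blinks from its ratio, and its detector apparently accepts any duration as a blink. Someone who leans out of range to think could lose a long stretch and still pass. Even a trial rated 98% might hold only about 50 seconds for one eye. Clean trials may fall short by just ordinary blinking time, and the evidence is too thin to tell me the typical shortfall.

I therefore can't promise any minimum from that cutoff, and I'll base the forecast on a pilot. For each trial I'll count raw right-eye samples with a positive diameter and no blink label, and divide by 250. I'll provisionally discard trials whose longest blink exceeds 5,000 ms, remove 100 ms either side of the remaining blinks, and count again. The figures to pass on are the median and minimum usable seconds, and the fraction of trials that survive.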